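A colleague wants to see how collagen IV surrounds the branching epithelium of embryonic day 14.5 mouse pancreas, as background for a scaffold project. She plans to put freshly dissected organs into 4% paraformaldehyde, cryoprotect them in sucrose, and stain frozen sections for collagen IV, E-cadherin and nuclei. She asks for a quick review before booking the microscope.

The plan is sound. Pancreas of this age loses its three-dimensional structure when its cells are removed with acetone, NaOH and DNase, and that procedure calls for brief crosslinking with the carbodiimide EDC beforehand. Her organs go straight into fixative with their cells in place and never undergo that extraction. Ordinary paraformaldehyde fixation will hold the epithelium and its basement membrane in position for imaging, so there is no reason to add EDC. She should fix, section and stain as proposed.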